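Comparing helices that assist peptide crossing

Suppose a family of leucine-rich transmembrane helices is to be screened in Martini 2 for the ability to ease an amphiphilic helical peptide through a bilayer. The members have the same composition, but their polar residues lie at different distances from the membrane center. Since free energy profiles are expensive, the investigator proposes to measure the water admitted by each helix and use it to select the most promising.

Hydration and crossing respond differently to depth. Hydration reaches its maximum at intermediate placements, yet central placements generally give the lowest barrier. A considerable part of their advantage comes from depleting lipid tails at the midplane, which happens without extra water entry.

The screen therefore needs two measurements, taken from replicated 1 μs runs of each helix alone in the bilayer. Tail beads are averaged in a cylinder of radius 2.0 nm around the helix, extending 0.5 nm to either side of the midplane. Water beads are averaged in one of radius 2.5 nm, extending 2.0 nm to either side. Depletion appears as a shortfall of tails against a fully hydrophobic control.

Agreement between laboratories is incomplete, and the investigator should confirm the behavior with matched central, intermediate and near-terminal designs. Where the measurements conflict or are too noisy to give an order, barriers are calculated for the central and wettest helices before either is eliminated. For this family, deeper placements take priority, and the central design is retained whatever its hydration.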